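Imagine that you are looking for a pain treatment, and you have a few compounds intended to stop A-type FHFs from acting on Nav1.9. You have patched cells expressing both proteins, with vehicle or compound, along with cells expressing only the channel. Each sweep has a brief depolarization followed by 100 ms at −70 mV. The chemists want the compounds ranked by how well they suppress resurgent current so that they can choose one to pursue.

Your instinct is to rank by the biggest current after the tail, and that could bury your best compound. Even without FHF, Nav1.9 slowly develops a sustained current, probably window current, so a perfect inhibitor might look useless. Resurgence comes much earlier, peaking at around two milliseconds. Use your channel-only traces to bracket the interval between the tail and the slow rise. Take the leak-subtracted peak there, divide by the transient peak, and rank against vehicle. Track the plateau separately, and don't subtract it, or a compound that enlarges it will look like an inhibitor.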